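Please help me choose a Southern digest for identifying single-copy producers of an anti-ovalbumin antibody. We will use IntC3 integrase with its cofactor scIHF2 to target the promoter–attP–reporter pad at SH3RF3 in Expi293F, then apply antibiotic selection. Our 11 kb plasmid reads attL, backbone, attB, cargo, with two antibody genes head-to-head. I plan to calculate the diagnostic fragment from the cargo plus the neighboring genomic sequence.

Redraw the locus before choosing enzymes: promoter–attP–backbone–attB–cargo–attL–reporter. In your system, selected, targeted clones mostly contain the complete plasmid, recombined through attL, so cargo-only predictions could make you reject good single-copy lines.

Establish each clone's route with promoter-to-backbone and promoter-to-cargo PCR, since attB junction tests alone miss attL insertions. Sequence both ends and confirm the internal order by PCR. From that verified map, choose a probed fragment extending into the genomic flank. Blot 20 μg of digested DNA, and keep clones showing only the predicted band.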